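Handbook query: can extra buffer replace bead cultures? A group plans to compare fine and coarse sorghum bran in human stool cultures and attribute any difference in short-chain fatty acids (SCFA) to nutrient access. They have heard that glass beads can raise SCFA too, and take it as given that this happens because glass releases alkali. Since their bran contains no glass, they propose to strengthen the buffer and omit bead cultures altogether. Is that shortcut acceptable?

Keep the bead cultures, because the shortcut depends on an unsettled explanation. Glass beads modestly raise SCFA in stool communities grown for 24 hours in minimal medium with 5% glucose, and finer beads have the larger effect. Leached alkali or minerals might be responsible, but the beads might instead provide microbial niches, which buffering would not control for. Results also differ between labs, so establish what happens in your hands.

1. **Wash and autoclave beads matched to both bran sizes.** They let you vary size without supplying food.
2. **Prepare fine-bead, coarse-bead and bead-free replicates from the bran cultures' donors.** This keeps donor differences out of the comparison.
3. **Test each size at the bran's mass and at 500 mg per 2 mL.** Bead mass matters, and dense, smooth glass can offer much less surface than the same weight of bran.
4. **Give all these controls the same fermentable carbon.** Begin with 5% glucose in Bacteroides minimal medium. Also try your own medium with enough glucose to approximate the bran's SCFA yield, because the effect may not carry over to other media or low sugar.
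5. **Measure SCFA and pH after 24 anaerobic hours at 37°C, comparing within donors.** No rise, with tight replicates, means glass matters little under those conditions. A rise only at the heavy load leaves the question open. A fine-bead advantage at matched mass means access may not fully explain the bran result.
6. **If SCFA rises, soak beads in medium, remove them and culture in that medium.** This tests the group's assumption. The same rise points to leaching. No rise suggests that particles must be present, though it does not prove that they provide niches.
7. **Report the bead and bran effects side by side.** Their carbon supplies and surfaces differ, so subtracting one from the other is not a valid correction.

Complete these controls before attributing the bran difference to nutrient access.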